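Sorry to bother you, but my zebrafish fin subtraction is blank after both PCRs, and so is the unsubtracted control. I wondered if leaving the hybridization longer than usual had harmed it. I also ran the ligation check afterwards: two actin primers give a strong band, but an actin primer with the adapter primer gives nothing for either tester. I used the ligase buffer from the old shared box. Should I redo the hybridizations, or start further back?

Start further back, at the adapter ligations. The strong actin band shows that you have cDNA and a working PCR, while the missing actin-to-adapter band says the adapters aren't attached. The longer hybridization isn't to blame, because the unsubtracted control never goes through that step.

The old buffer is my best bet, since its ATP deteriorates with age and repeated thawing. Use fresh buffer, dissolve any precipitate and freeze it in single-use aliquots. Replace the ligase too if its history is uncertain.

Go back to your RsaI-digested tester and set up one 10 µl ligation per adapter, each with 2 µl of diluted cDNA, 2 µl of 10 µM adapter, buffer at 1x and about 400 cohesive-end units of T4 ligase. Before incubating, pool 2 µl from each to make a new unsubtracted control. Leave all three at 16 °C overnight, then stop with EDTA and heat at 72 °C for 5 minutes. Your unligated driver should still be fine.

Repeat the ligation check before hybridizing. For both adapters, the actin-to-adapter band should be at least a quarter as strong as the actin-only band. Make sure the program begins with 5 minutes at 75 °C and that your polymerase is active at that stage, because the adapter primer has no binding site until the ends are filled in. Skipping this mimics a failed ligation, so if you did, retest the old samples first.

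If fresh reagents don't help, run digested and undigested cDNA side by side. The smear should shift down to roughly 0.1 to 2 kb, and if it hasn't, clean up and digest again, as the adapters need those blunt ends. If it has, reprecipitate the cDNA, wash well to remove salt and try fresh adapters. Ligating the kit's control cDNA alongside, if you have it, will separate a sample problem from a reagent problem.

Once the check passes, hybridize for 8 hours at 68 °C under oil, then do the second hybridization overnight.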